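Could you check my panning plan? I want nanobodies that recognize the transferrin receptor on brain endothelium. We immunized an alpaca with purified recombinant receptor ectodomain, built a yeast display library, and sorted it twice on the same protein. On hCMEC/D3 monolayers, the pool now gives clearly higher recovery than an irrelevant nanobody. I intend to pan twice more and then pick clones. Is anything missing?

Go ahead as planned. Recovery over an irrelevant clone can mislead when a library was raised or sorted on tissue membranes, because these carry extracellular matrix and enrich clones that bind the matrix of cultured cells. Your library was raised and sorted on purified ectodomain, so matrix subtraction is unnecessary.

Rock induced yeast on blocked monolayers for two hours at 4°C, covering pool diversity tenfold. Wash three times, scrape, count and regrow, keeping the irrelevant control in each round. Then confirm your picks as soluble nanobodies on cells with and without the receptor.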